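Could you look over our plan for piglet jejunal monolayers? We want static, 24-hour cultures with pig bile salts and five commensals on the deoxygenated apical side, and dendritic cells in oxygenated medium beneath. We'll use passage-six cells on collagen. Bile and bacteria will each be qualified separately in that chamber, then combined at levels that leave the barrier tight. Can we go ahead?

I'd pause over qualifying anything in a simpler mixture than the one you'll use. Leaving things out can remove protection that you never knew existed. Virologists meet this when making samples safe: unheated SDS detergent strongly inactivates free hantavirus, yet can leave infected cells infectious, possibly because the lysate shields it.

Your separately challenged monolayers may be as misleadingly sensitive as that free virus. You could end up cutting both bile and inoculum, or deciding that no realistic combination is possible.

In comparable duodenal cultures, about 4 mM bile salts alone or commensals alone can destroy the barrier, while the combination preserves it. The reason is unresolved, and for your tissue, bile and strains it is only a suspicion. To settle it, cross 0, 2, 4 and 8 mM with and without your intended inoculum, under final oxygen conditions and with dendritic cells present. Read viability and Lucifer Yellow flux. If the protection carries over, some combined wells should resemble those given neither addition, even where the separate treatments fail. Choose from the combined wells, taking the healthy dose closest to your piglets' fasted level.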